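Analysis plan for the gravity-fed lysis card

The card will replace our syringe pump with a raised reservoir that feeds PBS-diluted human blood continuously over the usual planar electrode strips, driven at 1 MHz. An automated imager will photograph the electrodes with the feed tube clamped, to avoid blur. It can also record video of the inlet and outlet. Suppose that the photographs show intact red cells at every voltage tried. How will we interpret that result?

We will not count it as failure. Over such electrodes, resting red cells can survive on the centres while flowing cells lyse, though the evidence is slight. We will unclamp the tube and map voltage against measured speed, because faster flow needs more voltage. Clearing will mean that cells vanish from the outlet within about 20 seconds, keep entering the inlet, and return after switch-off, with the outlet well below 55 °C. The card will be accepted or rejected on these flowing runs at its intended reservoir height.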